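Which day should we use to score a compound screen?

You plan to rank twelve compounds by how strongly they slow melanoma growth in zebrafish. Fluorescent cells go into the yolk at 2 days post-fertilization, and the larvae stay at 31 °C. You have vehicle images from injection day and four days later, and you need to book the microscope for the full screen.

First establish when and where untreated grafts grow. If controls are shrinking, your ranking may reflect effects on graft loss, and an immunosuppressive compound could appear to stimulate proliferation.

Inject the same cells into the yolk and the perivitelline space, hold the temperature constant, and image daily. Sum area × mean intensity across tumor deposits to obtain B, verify that it scales with cell number, and plot 100 × B(t)/B(0) against larval age and days since injection. This check matters because laboratories disagree. Yolk burden can climb, plateau, or fade in lines that grow well elsewhere.

For mouse B16 at 31 °C, allow for a rise to somewhat under double by day 3 and an abrupt loss by day 4, when larvae are six days old. Dexamethasone prevents that loss, which suggests immune rejection without proving it.

If your controls peak, fix that day for all compounds. Rank on B(peak)/B(0), report B(final)/B(peak) separately, and test the drop with tolerated dexamethasone against vehicle. If controls rise throughout, use B(final)/B(0). If they never grow in yolk, screen where they do.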